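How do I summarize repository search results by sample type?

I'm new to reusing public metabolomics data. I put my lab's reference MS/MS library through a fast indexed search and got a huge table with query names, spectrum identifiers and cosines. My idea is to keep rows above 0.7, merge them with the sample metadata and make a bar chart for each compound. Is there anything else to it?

Your bars could be many times too tall, and in the wrong order. Those cosines describe stripped-down spectra, which may lack the very peaks that would rule a match out. The damage differs between queries, and eyeballing a handful of matches leaves all the other bad rows in place.

Add a column containing your own cosine for every row. Use the identifier to pull the raw scan, and park rows that won't resolve. Line up the full query and hit peak lists, allowing each peak one partner within tolerance (say 0.02 Da for high-resolution data). With both spectra scaled consistently, multiply the paired intensities and add the products. Divide by √(Σa² × Σb²), where a and b are the intensities of all peaks in each spectrum, partnered or not.

Filter on that column at greater than 0.7, initially asking for at least three matching ions and reviewing sparse spectra yourself. Check how much each query loses, then merge and plot the survivors as tentative identifications.

You can skip this if your tool really scores raw spectra. Recalculating a random subset will tell you.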